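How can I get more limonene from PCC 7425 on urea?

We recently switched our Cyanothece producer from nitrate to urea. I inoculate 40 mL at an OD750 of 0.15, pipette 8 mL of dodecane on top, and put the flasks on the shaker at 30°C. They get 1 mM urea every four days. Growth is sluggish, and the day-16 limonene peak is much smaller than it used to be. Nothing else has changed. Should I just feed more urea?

Try holding back the dodecane for 72 hours first. This strain tolerates it on nitrate, but dilute cultures on urea are sensitive. You probably lose little limonene during those three days, whereas stunting the cells reduces production for the whole run. Keep your feeding schedule, because single doses above 2 mM shorten healthy growth.

Wash the inoculum twice in nitrate-free medium and start nine urea flasks. Overlay three immediately, overlay three at 72 hours, and leave three bare. Repeat that layout with 2 mM nitrate per 1 mM urea. Divide each overlaid flask's growth by that of its bare controls. A ratio well below one points to the solvent, while poor growth in bare flasks points to the medium.

Choose the timing by titer: (overlay concentration × remaining overlay volume + limonene already sampled) ÷ 0.040 L. If inhibition remains, wait longer or start denser.

The evidence for exactly 72 hours is thin, and you should still expect only up to about half your nitrate yield. Repeat this check whenever you change media.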